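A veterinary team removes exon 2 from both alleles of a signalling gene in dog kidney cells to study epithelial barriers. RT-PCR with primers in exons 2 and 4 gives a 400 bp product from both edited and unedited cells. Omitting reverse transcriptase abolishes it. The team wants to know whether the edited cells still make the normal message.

Does the band prove that the message persists? No. A transcribed retrocopy, which is spliced mRNA reinserted as DNA, can retain both primer sites and survive the edit.

What does omitting reverse transcriptase establish? It shows that the template was RNA, without identifying its locus.

How should the team decide? They should search dog assemblies for intronless copies, then sequence cloned products or digest at a parent-specific site. With digestion verified as complete, fragments in unedited cells and none in edited cells show that the normal message is gone.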